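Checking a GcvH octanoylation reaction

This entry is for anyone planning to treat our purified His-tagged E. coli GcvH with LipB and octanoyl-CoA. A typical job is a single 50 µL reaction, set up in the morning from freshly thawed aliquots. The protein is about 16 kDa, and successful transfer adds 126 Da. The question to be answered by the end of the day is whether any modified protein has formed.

Run the reaction on 12% SDS-PAGE and look for a downward shift.

1. Quench a sample in SDS loading buffer at 1× final to stop the transfer.
2. Load it beside apo-GcvH and a no-enzyme control, which show where unmodified protein runs and whether a change requires LipB.
3. Run and stain the gel. The mass gain looks too small to detect, but octanoylated GcvH travels visibly faster than apo-GcvH.
4. Look below the apo band, since expecting heavier protein to sit higher reverses the assignment. Record the lower, enzyme-dependent GcvH band as product.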